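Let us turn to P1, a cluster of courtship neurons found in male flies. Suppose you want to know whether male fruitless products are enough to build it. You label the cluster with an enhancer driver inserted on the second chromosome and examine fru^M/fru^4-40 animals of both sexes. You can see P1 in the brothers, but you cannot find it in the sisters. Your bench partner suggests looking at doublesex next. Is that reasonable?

An adult cluster reflects which cells were born and survived, and both fru and doublesex can influence that outcome. Blaming doublesex would be premature if these sisters were fru^M/+, a combination that leaves Tk-GAL4 neurons incompletely specified, or if they carried the hypomorphic fru^FLP. But ours already have fru^M over the deficiency, and the driver lies elsewhere. Your partner is therefore right. Check for faintly labeled cells, then manipulate doublesex and count again. P1 does depend on that gene, and FruM alone will not supply it.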